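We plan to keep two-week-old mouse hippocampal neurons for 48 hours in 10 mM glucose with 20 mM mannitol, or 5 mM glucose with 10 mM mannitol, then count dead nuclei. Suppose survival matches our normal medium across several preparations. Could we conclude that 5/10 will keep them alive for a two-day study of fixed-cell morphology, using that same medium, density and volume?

Best answer: Scaling down a sugar pair on the strength of a resting test can be risky, because weaknesses may emerge only under demand. Steroid-treated zebrafish muscle can look intact until warming makes the larvae swim, probably straining the fibres.

In neurons, the known trap involves 2-deoxyglucose. Glucose that suffices alone can become inadequate beside that inhibitor, and at 1:2 death rises as both are lowered, although 10/20 mM can be harmless to survival.

But this needs a challenge that is present in use and missing from the test, and you have none. Mannitol is an osmotic filler that doesn't compete for glucose transport or hexokinase, and your study repeats the tested conditions. So yes, accept that result and use 5/10 as planned.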